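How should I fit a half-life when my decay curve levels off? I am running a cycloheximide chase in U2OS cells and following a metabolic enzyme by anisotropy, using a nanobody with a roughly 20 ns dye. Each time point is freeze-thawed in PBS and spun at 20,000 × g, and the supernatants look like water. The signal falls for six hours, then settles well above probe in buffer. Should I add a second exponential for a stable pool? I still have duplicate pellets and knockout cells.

Before adding that term, treat your lysate with nuclease. Clear supernatant still holds DNA and RNA, and these can slow unbound probe, which a 20 ns dye reports just as it reports binding. Your stable pool might be free nanobody. Fitting a constant baseline would neither settle that nor recover the lost signal range.

Freeze-thaw the duplicates in PBS containing 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. Add an enzyme that cuts both DNA and RNA, such as Benzonase. Start with 90 minutes at 37 °C for 50 million cells per mL, then spin. Since your protein turns over, blot before and after, and digest colder if you lose any.

Put the same dye on an unrelated nanobody and compare buffer, mock-incubated lysate and digested lysate, adding enzyme until the background stops falling. Viscosity is the likely explanation but is unproven, so measure the benefit yourself.

Subtract that control at each time point, convert to concentration with spikes in matched, digested knockout lysate, and fit C = C0·exp(−kt). The half-life is ln(2)/k. Consider a second pool only if target still persists.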